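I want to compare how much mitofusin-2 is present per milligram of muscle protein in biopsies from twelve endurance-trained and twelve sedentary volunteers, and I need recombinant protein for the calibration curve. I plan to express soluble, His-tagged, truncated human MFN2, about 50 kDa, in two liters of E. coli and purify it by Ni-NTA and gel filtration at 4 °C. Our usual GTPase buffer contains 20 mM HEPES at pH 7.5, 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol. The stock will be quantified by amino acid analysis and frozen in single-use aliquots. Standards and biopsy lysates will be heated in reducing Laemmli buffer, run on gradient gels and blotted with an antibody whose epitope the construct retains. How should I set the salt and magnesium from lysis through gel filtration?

What does this protein have to do? It must supply a known amount of epitope after heating in SDS. I need it soluble and pure, but its catalytic activity is irrelevant.

Could 400 mM NaCl or 5 mM magnesium favor the wrong conformation? They could affect nucleotide binding or dimerization, which would matter in a GTPase assay. Here, reducing Laemmli buffer and heat erase those differences in both standard and biopsy protein, and amino acid analysis doesn't depend on folding.

Could either hinder purification? That salt concentration suits Ni-NTA and gel filtration because it suppresses nonspecific ionic binding. Nickel resin tolerates both 5 mM magnesium and 2.5 mM β-mercaptoethanol. Lowering the salt or omitting magnesium would offer me no clear gain and might cost solubility.

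Would the standard carry enough salt to run differently from the lysates? A blot needs only nanograms. If I diluted a 1 mg/ml stock a hundredfold in sample buffer, it would contribute 400 ÷ 100 = 4 mM NaCl and 5 ÷ 100 = 0.05 mM magnesium, both negligible.

Does the truncation change my choice? The epitope is retained, so recognition should be preserved. A short, pure protein may transfer differently from full-length MFN2 in muscle lysate, which could shift the absolute values. However, that scale factor would apply to trained and sedentary samples alike, and no purification buffer would correct it.

So where would I set them? I would keep your usual 400 mM NaCl and 5 mM MgCl₂ from lysis through gel filtration, in 20 mM HEPES at pH 7.5 with 2.5 mM β-mercaptoethanol. Imidazole goes in as usual for the nickel steps and comes out on the sizing column. I expect a soluble stock that can be quantified and frozen in that same buffer, and I am confident that neither concentration needs changing.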